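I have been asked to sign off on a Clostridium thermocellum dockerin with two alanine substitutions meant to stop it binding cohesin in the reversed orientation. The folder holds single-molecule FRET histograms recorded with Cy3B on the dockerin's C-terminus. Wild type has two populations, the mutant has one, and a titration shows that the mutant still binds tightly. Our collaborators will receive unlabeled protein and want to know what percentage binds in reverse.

I can't write zero, because the molecule that lost its peak carried both the alanines and Cy3B. A terminal dye could crowd the reversed complex, leaving it visible in wild type but letting a mild mutation push it below detection. Without dye, reversed binding might even predominate. The titration doesn't reassure me, since forward binding alone could keep the affinity high.

I need a readout that works without fluorescence. If the orientations rupture differently, I can pull on site-specifically tethered complexes, keep traces showing a marker domain unfolding on each partner, and classify each by its whole shape. The essential samples are the mutant with and without Cy3B. I'll run both forms of wild type too, though they cannot stand in for the mutant, because the two effects needn't add.

For each reversed fraction f, I'll calculate f/(1−f). Dividing labeled by unlabeled mutant odds gives the dye bias. Dividing unlabeled mutant by unlabeled wild-type odds gives what the alanines achieved.

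Our collaborators will get the unlabeled mutant's fraction. For now, it could lie anywhere from almost none to almost the wild-type level.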